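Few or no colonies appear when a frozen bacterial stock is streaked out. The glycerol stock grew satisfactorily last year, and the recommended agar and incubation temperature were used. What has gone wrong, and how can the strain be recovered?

Most likely the stock has lost viability through repeated thawing or a spell of freezer warming. A few survivors are enough, so the strain can probably be rescued. If you have any colonies already, restreak them now.

Otherwise, keep the vial on dry ice and scrape a generous chunk from below the surface into 5 mL of rich, nonselective broth. Incubate at the usual temperature, plate 100 µL after a couple of hours, and streak again once the broth turns cloudy. Give everything two or three times longer than normal, because injured cells start slowly. If the strain carries a plasmid, restore selection after that initial recovery.

The other possibilities are too small a scraping, an overly hot loop, or faulty plates, particularly ones with the wrong antibiotic. Streak a healthy strain with the same requirements and resistance on the same batch. If that also fails, make fresh plates.

As a last attempt, thaw the whole vial, dilute it in broth, spin it down, and divide the cells between fresh broth and a plate. Failing that, request a replacement from a colleague or culture collection.

Confirm the identity of whatever grows, since rescue also favours contaminants. Then freeze several vials in 15 to 20% glycerol at −80 °C, keeping an untouched master in another freezer.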